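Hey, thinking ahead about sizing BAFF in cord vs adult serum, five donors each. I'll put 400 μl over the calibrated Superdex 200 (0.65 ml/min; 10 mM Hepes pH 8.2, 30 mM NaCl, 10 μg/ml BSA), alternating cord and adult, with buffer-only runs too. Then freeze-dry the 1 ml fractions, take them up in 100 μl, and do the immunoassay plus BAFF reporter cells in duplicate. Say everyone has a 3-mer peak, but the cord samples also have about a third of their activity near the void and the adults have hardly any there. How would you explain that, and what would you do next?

My first thought is the BAFF 60-mer, twenty trimers totalling roughly 1 MDa, which would run near the void on Superdex 200. Alkaline pH favours that form, so could the pH 8.2 buffer be creating it? It would have to assemble trimers present at roughly picomolar levels, while the column dilutes them, and do so only in cord samples. Adult trimers see the same buffer and stay trimers. Even with somewhat more BAFF in cord serum, I find preservation of an existing form much likelier. Alternating samples and running blanks also covers carryover.

Next I wonder what a third of the activity means in protein terms. Clustered BAFF can signal much more strongly than trimers, and immunoassays may detect the two unequally. The large form could therefore be well under a third of the BAFF, although the cord versus adult difference would stand.

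Could it be trimers bound to a large serum partner? Elution near the void can't distinguish that from a 60-mer, but simple carriage wouldn't usually increase potency. High activity per unit of immunoreactive BAFF would point me towards a true multimer.

So I'd read this as a real, active, high molecular weight form of BAFF in cord serum, most likely the 60-mer, which is either produced more or dissociated less than in adults. I'd first confirm that TACI-Fc blocks the void activity, then try belimumab, which neutralises trimers but inhibits intact 60-mer poorly, with recombinant 3-mer and 60-mer as controls. I'd also rerun the void material to see whether it stays large and whether mild acidification releases trimers. Finally, I'd incubate recombinant 60-mer in cord serum, adult serum and buffer, then size it again. Greater conversion to trimers in adult serum would indicate a dissociating activity that is weaker at birth, while equal survival would steer me towards a difference in production.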